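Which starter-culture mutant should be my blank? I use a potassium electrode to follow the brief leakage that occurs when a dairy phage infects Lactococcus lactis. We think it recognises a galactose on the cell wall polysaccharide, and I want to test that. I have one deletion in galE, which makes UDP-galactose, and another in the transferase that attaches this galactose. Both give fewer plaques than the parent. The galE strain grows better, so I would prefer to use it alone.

Start with the transferase deletion, and treat the galE strain as a possible responder. Removing the attaching enzyme blocks that addition directly. Removing a supplier may leave another route to the donor, particularly if the medium contains galactose or lactose. A few remaining receptors could be enough for a low phage dose, and the resulting leakage would tempt you to dismiss galactose wrongly.

Plaque counts cannot settle this. They reflect repeated infection cycles and host growth, so they may rank strains differently from a few minutes of potassium release.

Pilot the parent and both mutants at your intended phage dose and recording time, each with an untreated partner. Zero the traces at addition, subtract untreated drift, and divide each mutant's initial slope by the parent's. Accept a blank only if it matches its untreated partner in at least three independent runs.

If only the galE mutant leaks, analyse its wall polysaccharide for residual galactose. Not every supply mutant is leaky, and I cannot say that yours is, but this comparison will test its suitability.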